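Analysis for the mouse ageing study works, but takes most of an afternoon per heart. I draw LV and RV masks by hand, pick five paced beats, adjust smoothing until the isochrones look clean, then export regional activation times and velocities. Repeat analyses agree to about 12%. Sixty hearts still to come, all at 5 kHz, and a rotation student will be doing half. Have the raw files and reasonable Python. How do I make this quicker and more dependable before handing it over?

Turn it into one batch script with fixed settings. Tuning smoothing by eye is probably your biggest source of variation, and it changes velocity.

Start with 3 by 3 spatial smoothing. Detect stimuli, reject uncaptured beats, average ten, and take activation at the peak Savitzky-Golay derivative, using the shortest stable window. Midpoint timing reads late where RV upstrokes have a slow second phase, probably from the septum. Get velocities from local plane fits, excluding edges, noisy pixels and the pacing site. Generate masks from a few clicked landmarks, or draw them once and save them.

Tune on six hearts spanning the ages, check against a simulated wave of known speed, then freeze the settings and rerun everything. Have it save one quality control page per heart, including raw upstrokes and a map of midpoint minus derivative times. Flag two-phase regions, where a small lag can still be artifact.

Before handover, both analyse the same five hearts blind, aiming for about 5% agreement. Split the remainder evenly by age, so analyst differences can't masquerade as ageing.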